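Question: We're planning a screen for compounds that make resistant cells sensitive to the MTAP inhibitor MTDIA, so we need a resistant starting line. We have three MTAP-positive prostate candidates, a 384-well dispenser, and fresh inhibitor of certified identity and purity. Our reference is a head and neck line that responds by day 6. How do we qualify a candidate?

Best answer: Bad inhibitor is the usual suspect behind apparent resistance, but your stock is fresh and certified.

I'd look at defining failure by the pace of a known success. Slower cases then get counted as incapable. Some drug-treated Toxoplasma parasites are scored dead simply because they haven't yet cleared visible patches in their host cells. Qualify your line at day 6 and it may already be sensitive, so your "resistance-breaking" hits might merely hasten the response.

Prostate cells can look resistant then and still show a nanomolar IC50 on day 12, possibly because they initially make extra MTAP. Before miniaturising, treat each candidate for at least twelve days across a wide dose range with 20 µM methylthioadenosine, plus methylthioadenosine-only controls. Refresh every 48 hours, counting and replating every four days. Take a line forward only if its curve stays flat throughout.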